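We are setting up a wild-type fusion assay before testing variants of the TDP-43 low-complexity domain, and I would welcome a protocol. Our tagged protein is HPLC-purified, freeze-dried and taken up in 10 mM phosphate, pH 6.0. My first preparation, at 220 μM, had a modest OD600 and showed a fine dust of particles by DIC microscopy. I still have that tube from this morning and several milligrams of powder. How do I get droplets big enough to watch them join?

The most useful change is to cut the concentration about fivefold, to around 40 μM. It is tempting to add protein because that increases the amount of dense phase at equilibrium. However, this domain can stop growing almost as soon as a concentrated sample dissolves, leaving very small droplets that scatter weakly. Your modest OD600 is therefore no evidence that you are short of protein.

1. Dilute some of this morning's sample to 110 μM with the same buffer and watch for several minutes. Growth and rising turbidity would suggest stalled droplets. They may still only stick, so continue to 55 μM. If nothing changes, repeat with fresh material, since the tube may have aged.
2. Prepare fresh samples at 20, 40 and 80 μM. The useful range is narrow, so avoid wider steps.
3. Measure each final pH and adjust it to 6.0. Acid left from HPLC increases with the mass of powder and can shift such a weak buffer.
4. Image everything at the same interval after dissolution. Record diameters and the fraction of touching pairs that become one sphere. Choose on those grounds, aiming for droplets a few micrometers wide. Your cloudiest sample may not fuse at all.
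5. Track thioflavin T in parallel and finish filming before its signal climbs. Droplets can fail to fuse long before that rise, so sticking alone does not establish aggregation.
6. If your assay tolerates additives, try 20 ng/μL yeast RNA with 100 μM protein. This can bring on fusion within minutes with little change in OD600, so judge it by microscopy.

Treat these concentrations as starting points, because they rest on sparse, qualitative observations of a single construct. Overly strong helix–helix contacts may explain the stalling, but that is unproven and pH drift could contribute. Repeat the series for each variant and after any change in salt, pH or preparation.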